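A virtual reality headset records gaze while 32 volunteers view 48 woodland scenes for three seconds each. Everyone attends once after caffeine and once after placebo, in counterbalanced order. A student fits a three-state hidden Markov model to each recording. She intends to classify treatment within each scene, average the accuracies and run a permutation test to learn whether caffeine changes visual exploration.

**1. What would her test leave unanswered?**

It would not show whether the conclusion survives refitting. The models start from random values, and brief recordings can settle on different solutions. Even the average over scenes can shift by a few percentage points, enough to decide significance for a weak effect. Every permutation inherits the same fits, so this variation stays invisible.

**2. How should she proceed?**

She should write down at least ten seeds and refit all models under each, holding the number and ordering of states constant.

For every seed and scene, she cross-validates, holding out both sessions of a volunteer together. She begins with one principal component and adds others only through nested cross-validation. Scaling, components and classifier come from training data alone, and treatments are never scaled separately.

She then creates about 2,000 shuffles by randomly swapping or keeping each volunteer's two session labels, and repeats the cross-validation. Shuffled accuracy should average about 50%. A much higher value suggests leakage, which surplus features magnify.

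For one overall test, she can average over scenes and seeds, using identical shuffles for all seeds. Then p = (1 + b)/(1 + B), where b of B shuffled averages reach the real one. This extension is reasonable but unvalidated. She should add seeds until the between-seed standard deviation divided by √(number of seeds) is small beside the margin over chance.

**3. What belongs in her report?**

Every seed appears, with its mean accuracy, median accuracy, empirical chance and p-value. The median may be steadier, but needs its own null distribution, which can centre above 50%. Significance that comes and goes is fragile, while agreement does not amount to replication. She should also compare fixation counts and durations, which may reveal effects the classifier misses. Evidence on the size of seed effects is narrow, so her own runs must establish it for this headset.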